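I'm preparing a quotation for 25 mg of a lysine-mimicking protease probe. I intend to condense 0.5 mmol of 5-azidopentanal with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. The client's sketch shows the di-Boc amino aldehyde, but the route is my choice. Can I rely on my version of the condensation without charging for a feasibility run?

Yes. Those partners and conditions are known to work on a small scale, so cost the condensation at about 60–70%. The client's di-Boc aldehyde would give 5% or less, and there is no need to pay for a comparison. Allow for shielded handling without distillation, since small azides can explode. For the subsequent amine release, include 72 hours with polymer-supported triphenylphosphine in THF plus water, starting with a portion to confirm that the alkyne and phenyl esters survive. Quote on 0.3 mmol of condensation product, with no feasibility charge for that step.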